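How can a real effect disappear from a careful measurement? In nematodes kept at 25°C, diet mostly changes the risk of dying in early adulthood. The usual survival test adds up evidence over the whole lifespan, so later deaths, which show no difference or the reverse, can wash it out.

Or take a receptor that drives two pathways, one raising the messenger cAMP and one lowering it. A reporter sees only the balance, and a busy receptor can seem idle. In both cases, unlike responses are added together before anyone looks at them.

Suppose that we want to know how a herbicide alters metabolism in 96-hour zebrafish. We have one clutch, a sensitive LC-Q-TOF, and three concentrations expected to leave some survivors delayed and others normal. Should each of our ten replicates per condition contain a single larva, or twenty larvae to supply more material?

Twenty larvae in a tube are another such sum. Unaffected animals dilute the response, like the late deaths, and any that shift the other way subtract from it, like the second pathway. We could mistake a large change in delayed larvae for a slight change in all.

And the extra material may buy nothing, since one larva can deliver as many filtered features as ten. Laboratories disagree here, so test one, two and ten on your instrument. Provided that singles retain what you need, choose them. Score each, extract it in 500 µL of 80% isopropanol, include both phenotypes, and combine only spare controls for quality control.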